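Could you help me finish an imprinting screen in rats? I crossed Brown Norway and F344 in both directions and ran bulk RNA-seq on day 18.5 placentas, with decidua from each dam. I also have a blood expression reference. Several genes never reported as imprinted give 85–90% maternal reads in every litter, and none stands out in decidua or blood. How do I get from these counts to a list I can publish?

Every maternal cell in a placental sample carries only the dam's alleles, so its RNA mimics imprinting in every litter and both cross directions. The cells most likely to come along are those touching invasive trophoblast. They express specialized genes but make up little of your decidual reference. Your candidates could therefore come from them while showing no decidual or blood enrichment.

Use the first four steps to make a shortlist. The last two decide what you can claim.

1. Score each autosomal gene as its Brown Norway allele share with a Brown Norway dam minus that share with a Brown Norway sire.
2. Divide expression in matched decidua by placental expression to get r. Among genes expected to be biallelic, fit score against r. The slope estimates contamination, c. Subtract c × r throughout. Interface genes can stay undercorrected even when the overall ratio reaches 50:50.
3. Keep significant, replicated absolute scores of at least 0.4. Drop genes with r above 3 and novel candidates enriched in blood. Retest new maternal candidates with your highest c and a cutoff of 0.7.
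4. Compare the survivors with validated imprinted genes. An almost entirely maternal list with little parent-specific methylation nearby suggests leftover contamination, although some imprinting needs no methylation.
5. Locate each transcript by in situ hybridization on sections with decidua attached. Signal in maternal cells bordering trophoblast makes the bulk ratio uninterpretable, even if trophoblast also stains. It does not disprove imprinting.
6. Measure fetal allele use in cultured trophoblast or cells of verified fetal genotype, or transfer embryos into genetically distinguishable dams.

Pending that evidence, leave these genes out of imprinting analyses and write, "Placental expression is maternally biased, owing either to maternal interface cells or to imprinting, and trophoblast allele use is undetermined." Maternal cells cannot produce paternal bias, so paternal candidates escape this concern. Maternal X-linked expression is normal in rat trophoblast.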